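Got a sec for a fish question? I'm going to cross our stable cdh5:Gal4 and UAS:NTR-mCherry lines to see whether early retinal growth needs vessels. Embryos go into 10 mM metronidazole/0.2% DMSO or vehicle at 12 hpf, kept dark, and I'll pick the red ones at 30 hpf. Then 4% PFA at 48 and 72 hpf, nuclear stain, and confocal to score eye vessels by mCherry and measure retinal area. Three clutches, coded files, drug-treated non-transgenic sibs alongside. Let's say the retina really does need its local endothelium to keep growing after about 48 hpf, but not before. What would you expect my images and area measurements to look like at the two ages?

Your label and your killing enzyme are the same protein, so any cell that silences the UAS would be both invisible and spared. To erase the growth effect, though, enough would have to escape to keep eye vessels working in most embryos. That's unlikely with stable lines sorted for red, and patchiness that extensive would be obvious as gaps in the vessels of your vehicle group. A few survivors would only soften the difference.

At 48 hpf, I'd expect vehicle embryos to have red hyaloid vessels behind the lens and superficial vessels around the eye, while treated transgenics show little beyond fragments and red debris. Retinal area should still be about the same in all groups.

By 72 hpf, the vehicle vessels should be more elaborate and both control groups should have larger retinas. Treated transgenics should still lack eye vessels, with retinal area stuck near its 48 hpf value and clearly below controls across the clutches. Normal growth in the drug-treated non-transgenic sibs would tie that shortfall to the ablation.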